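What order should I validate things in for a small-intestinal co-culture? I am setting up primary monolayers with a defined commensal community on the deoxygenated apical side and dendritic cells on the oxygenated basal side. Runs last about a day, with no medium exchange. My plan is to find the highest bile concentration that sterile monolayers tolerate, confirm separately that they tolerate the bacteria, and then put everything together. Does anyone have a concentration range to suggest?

Your apical chamber is both hypoxic and static, and that changes the plan. Hypoxia can make physiological bile lethal, while standing medium lets commensals overgrow. Combined, bile and bacteria can offset each other's damage, so both of your preliminary tests could fail although the final culture works.

Assemble everything first. Try conjugated bile salts at 0, 2, 4 and 8 mM, with a quarter as much phosphatidylcholine, in inoculated and uninoculated replicates. Sterile 0 and 4 mM wells in air will isolate the role of oxygen.

Read out live/dead staining, Lucifer Yellow permeability, basal cytokines and per-strain viability qPCR. A dose is usable when the combined wells are no worse than hypoxic wells without either addition, given your replicate noise. It stays usable even if bile alone or bacteria alone destroys the layer.

Pick the usable dose nearest the fasted level, roughly 4 mM. Less is not automatically safer, because bile limits growth. This rests on little evidence so far, so verify it per donor and community, especially with strong deconjugators.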